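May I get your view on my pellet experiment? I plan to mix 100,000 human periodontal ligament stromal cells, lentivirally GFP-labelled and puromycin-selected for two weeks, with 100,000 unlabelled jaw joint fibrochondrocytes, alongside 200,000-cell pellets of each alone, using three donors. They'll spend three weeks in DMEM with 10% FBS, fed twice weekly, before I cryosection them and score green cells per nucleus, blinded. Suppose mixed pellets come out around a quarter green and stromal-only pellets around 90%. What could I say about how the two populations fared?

My first reading is that the stromal cells lost ground. They start as half the mixture, so if 90% of them score green, an unchanged mixture would be about 45% green. A quarter green means roughly 28% stromal cells, so you've gone from one fibrochondrocyte per stromal cell to about two and a half.

Could they still be there, but with the GFP switched off? Nearly half of the otherwise green cells would have to go dark. Your stromal-only pellets have had the same labelling, three weeks of culture and sectioning, and they're still 90% green. That covers general silencing and detection losses, and I see little reason to expect silencing on that scale only in the mixture.

What about where the sections fall? Mixed cells can sort into a core and a shell, and a central section overrepresents the core. But even if all the stromal cells formed the shell, with similar packing, an unchanged mixture would read roughly a third green through the middle. That doesn't get you down to a quarter, and you'd see an obvious green rim. Counting whole sections at evenly spaced depths takes care of it.

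So I think the reading holds. Provided the three donors agree, you can say that the labelled stromal cells fell from half to a little over a quarter of the cells, and the fibrochondrocytes came to dominate. That describes their relative success, which could come from greater stromal loss, more fibrochondrocyte division, or both. If you also want absolute numbers, measure DNA per pellet at the start and end and combine that with your fractions. Your single-population pellets would then tell you whether each cell type did better or worse in company than alone.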